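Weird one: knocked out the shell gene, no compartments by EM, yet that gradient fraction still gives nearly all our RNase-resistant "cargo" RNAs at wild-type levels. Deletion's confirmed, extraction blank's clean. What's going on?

Most of those RNAs probably never were cargo, and are protected by something else that sediments in the same place. An extraction blank contains no cell material, so it misses this background. Assuming this is bacterial, I would consider these in order:

1. Ribosomes or other ribonucleoproteins could be shielding them. Look for abundant rRNA and short protected fragments. Adding 20 mM EDTA before the gradient should dissociate ribosomes and shift the signal.
2. Membrane vesicles could enclose them, in which case 1% Triton X-100 should make them RNase-sensitive.
3. The digestion may be incomplete or sparing structured RNA. If a naked spiked transcript survives, increase the enzyme or use benzonase with magnesium.

Split the wild-type and knockout fractions into untreated, RNase alone, Triton plus RNase, EDTA plus RNase, and proteinase K followed by RNase. Use RNase A/T1, inactivate the protease first, include the spike, and assay a few top hits by RT-qPCR on equal volumes, since sequencing only gives proportions. A no-RT control will catch DNA carryover.

Add whichever treatment clears the knockout signal to your prep, checking that shells survive it. Failing that, affinity-purify tagged shells. Then define candidate cargo by enrichment over the same fraction from equal numbers of identically processed knockout cells, ideally in three preps. Start with the few RNAs that did drop, and check that opening the shells makes them RNase-sensitive. Treat the knockout alongside, because disruption can also expose RNA in cellular complexes.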